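Can identical treatment make a comparison unfair? Fruit flies kept singly in sealed wells suggest that it can. With weekly plate changes, one strain lives a normal span while others die early, probably because of condensation. The schedule then produces what looks like an inherited difference in longevity.

Screens of antibacterial enzymes have a comparable weakness. A wall-digesting enzyme can fail in one buffer and kill in another at the same pH, while a close relative appears to prefer the first. The reason is unknown. Both comparisons reward whichever candidate is most at home in the chosen conditions.

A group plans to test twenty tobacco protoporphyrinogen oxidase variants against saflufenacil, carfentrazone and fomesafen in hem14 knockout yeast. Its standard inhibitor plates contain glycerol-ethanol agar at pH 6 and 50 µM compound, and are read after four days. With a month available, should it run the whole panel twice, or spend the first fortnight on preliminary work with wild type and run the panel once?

A house recipe is being extended to several different chemicals, and repetition cannot reveal that one of them is outside its effective range. Like the buffer or the transfer schedule, the plate will impose the same handicap each time. Saflufenacil is especially likely to let wild type grow here, leaving useful variants indistinguishable from it in both runs.

The fortnight is well spent if it yields a separate pH and dose for each herbicide. One shorter schedule can serve every fly strain, but these compounds pull in opposite directions. Saflufenacil should start at 500 µM and pH 3, and carfentrazone at 100 µM and ph 6. Doses hundreds of times the enzyme IC50 are to be expected. Try twofold steps at both pH values until wild type barely grows, then run the panel with four biological replicates and matched solvent controls. Fomesafen may never reach that point, and its variants must then be judged by enzyme or whole-plant tests.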